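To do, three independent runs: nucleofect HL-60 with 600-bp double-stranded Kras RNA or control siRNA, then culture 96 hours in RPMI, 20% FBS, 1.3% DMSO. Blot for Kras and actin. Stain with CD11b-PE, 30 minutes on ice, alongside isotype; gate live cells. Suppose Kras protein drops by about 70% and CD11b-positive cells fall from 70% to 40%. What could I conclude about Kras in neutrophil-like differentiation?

Let's start with where long double-stranded RNA works as a silencing tool: worms and fly cells, which dice it and have no interferon system. HL-60 cells are human myeloid cells with dsRNA sensors. Mammalian siRNAs are kept near 21 bp because duplexes above roughly 30 bp activate PKR, and 600 bp can also engage OAS/RNase L and RIG-I-like receptors.

We should therefore expect translational inhibition, RNA degradation, interferon signalling and apoptosis, which could readily shift CD11b by 30 points. Our short control siRNA does not reproduce that stress. Steady actin would offer little reassurance because actin is long-lived, and live gating still includes stressed survivors. Even the Kras decrease could be partly nonspecific.

We could conclude only that this RNA treatment lowers Kras protein and CD11b positivity, with no evidence that one causes the other. To test Kras, we should use two or three independent 21-nt siRNAs or shRNAs, rescue with resistant KRAS, and confirm maturation by morphology or oxidative burst. An unrelated 600-bp duplex, together with phospho-eIF2α and IFIT1 measurements, would show how much of the original effect was a dsRNA response.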